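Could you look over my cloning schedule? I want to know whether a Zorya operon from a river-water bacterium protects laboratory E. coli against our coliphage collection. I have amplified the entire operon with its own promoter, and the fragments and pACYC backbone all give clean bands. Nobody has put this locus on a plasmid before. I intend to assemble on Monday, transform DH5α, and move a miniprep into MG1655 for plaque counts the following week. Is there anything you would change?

Passing an assembly through DH5α is routine, but with an expressed defence operon it may give you only inactive copies. If the working system harms that host, damaged plasmids gain an advantage, and moving them to MG1655 will not repair them. You could wrongly conclude that your locus offers no protection.

Since you have no proven host, use Monday to find one.

1. Split the wild-type assembly and transform it directly into several strains, including MG1655 and DH5α.
2. Sequence the entire plasmid from several colonies of each.
3. Titre your phages on intact clones and on the same strain carrying empty vector, with at least three biological replicates. Fold protection is the empty-vector titre divided by the clone's titre.
4. Choose the strain with the highest fraction of intact, active clones, even if it transforms poorly. Keep your stocks there and send all later assemblies straight into it.

This precaution rests on limited experience with BREX, and the mechanism is unproven. Your own comparison will show whether it matters for Zorya.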